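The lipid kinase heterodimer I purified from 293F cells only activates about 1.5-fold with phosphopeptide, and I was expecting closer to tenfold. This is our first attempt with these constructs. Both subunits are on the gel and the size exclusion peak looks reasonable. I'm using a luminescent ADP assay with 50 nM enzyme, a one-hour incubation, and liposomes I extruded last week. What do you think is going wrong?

Most likely the assay is saturating. Assuming this is a class IA PI3K, 50 nM for an hour is a lot, and the stimulated reaction can exhaust its accessible PIP2 or ATP while the basal one catches up. Titrate the enzyme from about 0.5 to 50 nM, with and without peptide, and read at 5, 15 and 30 minutes. Use an ADP standard curve and compare rates below about 10% conversion of the limiting substrate. Include no-enzyme and no-lipid wells, since ADP contamination and lipid-independent ATP hydrolysis also compress the ratio.

If it's still 1.5-fold in the linear range, the absolute rates tell you where to look, ideally beside a commercial wild-type enzyme.

High basal activity suggests the enzyme is already disinhibited. Since the constructs are new, sequence both from the promoter onward. Activating mutations such as E545K in p110α, or a p85 construct lacking the nSH2 domain, would remove most of the peptide response, and an N-terminal tag on p110 can raise basal activity. Check that p85 is full length and roughly stoichiometric across the peak too, because clipping can have the same effect. Correct the construct, cleave the tag or repurify as needed. If none of these explains it, check any untagged subunit's N-terminus by mass spectrometry. It's a long shot here, but leftover cloning bases before the ATG may shift initiation downstream, giving a shortened subunit that still assembles.

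Low activity in both conditions points to the peptide or liposomes. Use a fresh aliquot of a bisphosphorylated peptide, such as the standard PDGFR one, titrate it from 10 nM to 10 µM, and preincubate for 10 minutes. Contaminating phosphatase can destroy it, which 100 µM orthovanadate should help reveal. Week-old liposomes are often fine at 4°C, but composition matters, and very anionic membranes raise basal activity. A reasonable starting mix is 5% PIP2 and 20% PS in a PC/PE background, freshly extruded at 100 nm.

If the commercial enzyme also activates poorly, keep working on the assay reagents. If it gives tenfold, the problem is your protein. I'd run the enzyme titration before making another prep, as this one may be fine.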